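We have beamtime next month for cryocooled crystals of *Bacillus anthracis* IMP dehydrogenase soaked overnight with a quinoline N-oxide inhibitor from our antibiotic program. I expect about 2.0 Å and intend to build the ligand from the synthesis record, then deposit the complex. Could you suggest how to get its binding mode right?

In this enzyme, a quinoline N-oxide can appear with its oxygen on a ring carbon, and restraints from your synthesis record would conceal that. Leave the ligand unbuilt, delete the site's waters and calculate a difference map. After ruling out a flipped ring, see whether the oxygen density adjoins nitrogen or lies 1.2–1.4 Å from an adjacent carbon, which marks the rearranged isomer. If you cannot tell, retain the N-oxide and flag the uncertainty. Otherwise, submit whichever species the map shows, stating both the inhibitor you soaked in and the ligand you modeled.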